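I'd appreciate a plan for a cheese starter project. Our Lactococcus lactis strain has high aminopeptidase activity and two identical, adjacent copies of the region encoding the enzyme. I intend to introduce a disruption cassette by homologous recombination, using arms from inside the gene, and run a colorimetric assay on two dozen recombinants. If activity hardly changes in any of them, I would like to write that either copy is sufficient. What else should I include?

Include the location of every insertion you interpret. Your cassette can enter either copy, so two dozen similar readings could represent the same knockout two dozen times.

In a pneumococcal tandem duplication with a strongly transcribed junction, insertions can be recovered exclusively in the first copy, with the phenotype preserved. The reason has not been worked out. For Lactococcus this is only a risk, but it is cheap to check.

Take roughly twelve recombinants from several independent transformations. For each copy, pair a cassette primer with a primer specific to that copy's position. Amplify the junction between the repeats as well, and run the starter strain as a control. Set aside clones that lack the junction or have both copies disrupted.

If you recover both single knockouts, assay independent isolates of each. If you need a missing one, try an arm anchored in sequence unique to its position, bearing in mind that this is unproven and won't overcome a toxic insertion.

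Write that either copy suffices only if both knockouts keep their activity. Otherwise, restrict the sentence to the copy you actually disrupted.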